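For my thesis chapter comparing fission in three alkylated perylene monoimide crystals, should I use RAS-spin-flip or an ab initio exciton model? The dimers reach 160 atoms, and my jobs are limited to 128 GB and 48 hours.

I'd use the ab initio exciton model. It builds on monomer calculations, so it fits your limits more comfortably and gives couplings between clearly labelled states that you can compare across crystals.

1. Extract every distinct close pair with its chains intact, using core contacts within about 4 to 5 Å.
2. Cut the alkyl chains to methyls unless they lie over the neighbour's π core. There, keep at least an ethyl, extending through the contacting atoms, since such contacts can change couplings and rankings while barely moving excitation energies. How much is uncertain for monoimides, so check those pairs against full chains in a small basis, lengthening the caps if the couplings disagree. Keep the heavy atoms at their crystal positions and relax the hydrogens.
3. Include both local singlets, both charge-transfer states and the triplet pair, since charge-transfer mediation often dominates. Check that your implementation includes them all.
4. Use 6-31G* or cc-pVDZ for all production runs, and test one dimer for time and memory. If you truncate the natural transition orbitals, tighten that threshold once to check convergence.
5. Shift the singlet and triplet energies to experimental or good monomer values, then move the charge-transfer energies by ±0.2 eV to see whether the ranking survives. Their two directions can differ considerably in these polar molecules.

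RAS-2SF is better for triplet-pair binding and spin splittings, or for dimers interacting so strongly that monomer states become a poor basis. A trimmed dimer with a quintet reference, four electrons in four orbitals and a double-zeta basis should be feasible, so run one per crystal as a cross-check. Compare trends, because its raw excitation energies lack much of the dynamic correlation.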